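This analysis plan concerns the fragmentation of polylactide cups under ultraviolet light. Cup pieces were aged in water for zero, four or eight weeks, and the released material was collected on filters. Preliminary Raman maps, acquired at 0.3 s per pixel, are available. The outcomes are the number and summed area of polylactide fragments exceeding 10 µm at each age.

All particle geometry will come from validated darkfield images. Clustering the preliminary maps would probably understate both outcomes, area perhaps threefold, because poor spectra leave perimeters and whole fragments without an assignment.

Sparsely loaded filters will be clamped flat and imaged so that the smallest target exceeds 50 pixels in area. After light smoothing, the threshold will be the Gaussian-weighted local mean minus a constant, with initial windows of 49 and 9 pixels for large and small particles. Settings will be tuned against several manually annotated images, with false positives and misses recorded separately.

Identity will be established by library matching of one central, 20 s spectrum per particle, with additional positions tested on a subset. Where N detections are too many, a random n will be measured, and the confirmed count and optical area scaled by N/n.

Because evidence across laboratories is inconsistent, map recovery will be assessed locally. After overlaying images, joining split regions and remeasuring unassigned particles, we will divide mapped area by confirmed optical area. No generic correction factor will be applied.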